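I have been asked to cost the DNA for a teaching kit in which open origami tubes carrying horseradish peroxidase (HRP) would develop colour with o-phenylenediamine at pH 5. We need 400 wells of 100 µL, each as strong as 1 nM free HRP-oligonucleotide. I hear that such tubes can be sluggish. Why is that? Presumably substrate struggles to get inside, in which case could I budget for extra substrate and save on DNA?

The shortfall is real: purified tubes can run at about a fifth of the equimolar free conjugate's rate. My explanation is only a candidate, though. The DNA surroundings might slow the enzyme, or many tubes might be empty and still count towards absorbance. Extra substrate probably won't rescue me, since the Michaelis constant shifts only moderately.

Nor can I just multiply by five. Labs get different results, and well-loaded closed cages can outrun free enzyme.

So I need a small batch first, with four capture strands, which roughly triples the rate over one. In the kit's buffer and substrate, I'll run 0.1–40 nM loaded tubes beside 1 nM conjugate mixed with captureless tubes. I'll also load and purify captureless tubes, and repurify my samples if those show appreciable activity.

From blank-corrected initial slopes that scale with concentration, I'll calculate r, the rate per mole of tubes over the rate per mole of conjugate. The kit's 40 mL then needs 40/r pmol, or 200 pmol if r is 0.2. Once I've confirmed the colour at the class's reading time, I'll quote for 40/r pmol plus repeats and purification losses.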